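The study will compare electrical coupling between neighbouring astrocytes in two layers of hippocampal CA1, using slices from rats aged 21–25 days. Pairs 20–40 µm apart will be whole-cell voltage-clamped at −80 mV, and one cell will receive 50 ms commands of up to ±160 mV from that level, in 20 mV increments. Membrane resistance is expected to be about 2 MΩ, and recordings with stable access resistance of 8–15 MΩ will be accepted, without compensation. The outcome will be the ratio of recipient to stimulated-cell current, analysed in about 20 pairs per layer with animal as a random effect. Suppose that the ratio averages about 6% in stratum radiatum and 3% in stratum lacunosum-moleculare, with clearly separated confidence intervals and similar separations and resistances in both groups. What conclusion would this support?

What strikes me first is that access resistance greatly exceeds membrane resistance. With about 11 MΩ in series with 2 MΩ, only around 15% of the command reaches the cell, and the recipient is poorly clamped too. Does that error cancel between layers?

The current ratio is approximately the transfer resistance between the cells divided by the recipient's access plus input resistance. Halving it through access alone would require roughly 24 MΩ in one layer against 11 MΩ in the other. That lies outside the acceptance range, and the groups have similar resistances. Leakier membranes or wider spacing could also reduce transfer, but those are similar too. The attenuation therefore affects both layers about equally and preserves their ordering.

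I also wonder about current spreading through the extracellular space or shared ground. I estimate roughly 10 kΩ of shared resistance against 13 MΩ, contributing about 0.1%. That is far too small to create a difference of three percentage points.

I would conclude that neighbouring astrocytes are more strongly electrically coupled in stratum radiatum than in stratum lacunosum-moleculare at this age, with about twice the current transfer under these recording conditions. The 6% and 3% values depend on the electrodes and substantially understate voltage coupling between the cells. I would not translate them into twice the junctional conductance or channel number, because the relationship is nonlinear and includes paths through other astrocytes.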